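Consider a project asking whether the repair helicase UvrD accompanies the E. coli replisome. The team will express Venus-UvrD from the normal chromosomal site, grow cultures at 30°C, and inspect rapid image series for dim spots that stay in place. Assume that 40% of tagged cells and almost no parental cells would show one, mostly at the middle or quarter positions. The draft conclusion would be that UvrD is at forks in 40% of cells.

Question 1. The draft wrongly treats every spot above the parental level as bound UvrD. Why is that unsafe?

Venus needs no partner to produce such spots. When growing E. coli express it unfused from the recG or rep promoter, close to 30% show foci that seem anchored, for reasons that remain unsettled. Fewer than 1% of untagged cells do. The locations add little, since windows at the middle and quarters take in about four fifths of the nucleoid.

Question 2. How should the experiment be run?

The key step is to make a Venus-only version of the fusion by deleting the uvrD coding sequence and sparing the signals for transcription and translation. The team must measure this baseline themselves, because results vary from lab to lab and each target needs its own control. They should confirm that its brightness resembles the fusion's, or the comparison could mislead in either direction.

Next, they should wash stationary-phase fusion cells and hold them in salts to provide a sample without replication. Both controls, the growing fusion and the parent are imaged at the same settings in at least three experiments. A scorer unaware of strain identity counts stable and fleeting spots separately, with stable meaning within one pixel for three frames out of four. Finally, tagged DnaX, HolD and HolA, at three, four and one copies per replisome, show how few molecules the setup can detect.

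Question 3. Suppose that Venus alone gave 36%, with replicates varying by about six points. What should the team write?

The excess would be 40 minus 36, or four points, which lies within that variation. Binding requires a margin beyond replicate variation over both Venus alone and non-replicating cells. UvrD could still visit briefly or in small numbers, so the team should write that no fork binding was detected at their calibrated sensitivity.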